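Anything attached to a molecule brings its own bulk and charge, and can block old contacts or make new ones.

Consider peptides that enzymes close into rings. A peptide bearing the FLAG detection tag can be processed well by one enzyme and left open by another, possibly because the tag is so densely charged. With a more neutral tag, the second enzyme works.

Or consider an antibody that selects certain immune cells. Coupling a short antigen peptide to it can make it stick to cells lacking its receptor, because the peptide binds an unidentified partner. In each case, you are measuring the whole assembly.

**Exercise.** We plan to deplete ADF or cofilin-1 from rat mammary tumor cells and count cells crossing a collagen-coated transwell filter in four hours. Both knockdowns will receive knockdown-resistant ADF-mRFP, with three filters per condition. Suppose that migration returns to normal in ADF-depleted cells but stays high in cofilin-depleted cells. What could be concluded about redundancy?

**Solution.** All the evidence about ADF would come from ADF with something joined to it, and an addition tolerated in one setting may interfere in another.

The two knockdowns resemble the two ring-forming enzymes: success with the first doesn't clear the tag for the second. Like the antibody conjugate, the fusion needn't behave as its parent does, although here the danger is lost function rather than extra binding. You could wrongly declare migration control unique to cofilin-1.

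In these cells, ADF-mRFP can rescue its own knockdown yet fail in a cross-rescue that untagged ADF achieves, even in the same assay. The tag may limit activity or access to partners, though differences in dose aren't excluded. Conclude only that the fusion fails to substitute. Then test each knockdown with no rescue, untagged ADF and untagged cofilin-1, both knockdown-resistant, with a separate fluorescent marker. Include control cells and the fusion, and compare expression by immunoblot. A cofilin-specific function is supported only if cofilin-1 succeeds while untagged ADF fails despite adequate expression and self-rescue.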